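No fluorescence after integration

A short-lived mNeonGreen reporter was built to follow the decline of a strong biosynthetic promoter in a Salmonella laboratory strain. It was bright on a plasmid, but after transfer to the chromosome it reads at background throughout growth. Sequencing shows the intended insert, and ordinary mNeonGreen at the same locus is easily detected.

Check which degradation tag the reporter carries, and replace AAV or LVA with ASV. Turnover that a plasmid can support may consume the entire output of one gene copy. Because mNeonGreen responds unusually strongly to tags, even ASV should give a half-life near one hour. If it already carries ASV, raise expression.

This remedy may not hold everywhere, as reports are mixed. Verify that the rebuilt strain exceeds background, fades relative to the untagged control after translation arrest, and tracks a known shutoff.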